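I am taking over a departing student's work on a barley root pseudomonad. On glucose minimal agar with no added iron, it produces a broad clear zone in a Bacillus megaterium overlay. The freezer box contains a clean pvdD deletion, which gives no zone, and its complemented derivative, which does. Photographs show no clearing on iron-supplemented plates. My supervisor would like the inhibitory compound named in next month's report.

Pyoverdine is my first guess, but would these plates look any different if losing pvdD also stopped production of something else? They would not. Restoring the gene would rescue both products, and iron would turn both off.

My month should therefore go mainly on the molecule. I need to measure how much the wild type makes, then load filtered supernatant onto C18, rinse with water and elute with 70% acetonitrile. After removing solvent, I must check by HPLC that nothing came along with it. Doses below, at and above the natural level go onto the usual overlay, next to solvent and the iron-saturated form.

Meanwhile, I can grow the strain in casamino acids as well as glucose medium and compare extracts on identical plates. If one has ample pyoverdine and clears nothing, my guess is in trouble.

Should the pure material fall short, I will fractionate wild type and mutant, holding the gradient at 100% acetonitrile to catch late compounds. The report names pyoverdine only if natural amounts give that broad zone and the activity stays with it during purification.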